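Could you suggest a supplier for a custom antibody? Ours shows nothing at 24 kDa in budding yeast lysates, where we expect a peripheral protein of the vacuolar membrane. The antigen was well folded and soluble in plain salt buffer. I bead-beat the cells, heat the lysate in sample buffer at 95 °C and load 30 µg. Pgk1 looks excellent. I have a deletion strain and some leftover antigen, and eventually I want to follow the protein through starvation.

Before ordering anything, spend one gel on testing your heating step. Boiling in SDS can erase the signal of a membrane-associated protein, even a compact one that needs no detergent to stay soluble. Pgk1 cannot warn you, since it may tolerate heat that your target does not.

Break wild-type and deletion cells in the cold with protease inhibitors, because heat will no longer inactivate proteases for you. Add reducing sample buffer and divide each lysate. Give one portion 10–15 minutes on the bench and the other 5 minutes at 95 °C. Load equal amounts promptly, beside antigen treated both ways.

Look for a band that the deletion strain lacks, allowing that unheated protein may run at an odd size. If it appears only without heating, your antibody works, and the starvation samples should stay unheated.

This loss is thinly documented for globular proteins, so yours may be unaffected. If both treatments are blank, try an unboiled membrane fraction and spike antigen into unboiled lysate to find your detection limit. Then decide whether you need another antibody.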